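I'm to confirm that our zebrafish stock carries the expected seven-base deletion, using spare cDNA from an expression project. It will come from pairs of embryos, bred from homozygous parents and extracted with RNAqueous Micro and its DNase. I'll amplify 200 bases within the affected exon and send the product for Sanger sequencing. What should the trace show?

These primers accept two templates, and I'm counting on a cleanup to remove one. Survivors of a cleanup mislead when they get counted as the target. That could happen in an expression assay, since this kit leaves genomic DNA, some even after another digest. For that job I'd prefer the RNeasy Plus Micro column, and look for traces with a no-RT repeat assay.

But my question is only which allele the fish carry. Part of my product may well come from DNA, and it will have the same sequence as the part from RNA. I'll amplify and sequence the cDNA as it is. If the stock is right, I should get one clean trace lacking seven bases.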